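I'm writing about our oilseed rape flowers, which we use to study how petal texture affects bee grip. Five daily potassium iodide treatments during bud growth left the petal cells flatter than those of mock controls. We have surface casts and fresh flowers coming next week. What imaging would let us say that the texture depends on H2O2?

Plan on two stains, because peroxide imaging alone could mislead you. In mature Arabidopsis petals, repeated iodide lowers the H2O2 signal while raising the superoxide signal. Evidence from other labs is mixed, so verify this in rape.

Put matched petals into CM-H2DCFDA for H2O2 or dihydroethidium for superoxide. Fix the dihydroethidium gain using treated petals, which may well be brighter. For each dye, divide treated by mock intensity after subtracting background. If the superoxide ratio exceeds one, describe a shifted oxidant balance and avoid crediting the texture solely to H2O2 loss.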